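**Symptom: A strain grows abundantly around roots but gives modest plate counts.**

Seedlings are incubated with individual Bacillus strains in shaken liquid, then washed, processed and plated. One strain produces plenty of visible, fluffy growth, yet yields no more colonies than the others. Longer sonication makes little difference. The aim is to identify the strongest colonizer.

**Likely cause:** Washing tears away thick biofilm, which later sonication cannot recover. Washing until the fluff disappears increases the undercount.

**Remedy:** Limit every strain to two gentle dips, and compare photographs taken beforehand and afterward. Alongside direct counts, transfer six or more intact colonized seedlings per strain to fresh medium, each as the sole inoculum for a sterile neighbor. Shake for 48 hours, then dip and count the neighbor's root.

**Interpretation:** When photographs confirm large losses, direct counts are lower bounds. Give the neighbor counts priority if the rankings differ.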